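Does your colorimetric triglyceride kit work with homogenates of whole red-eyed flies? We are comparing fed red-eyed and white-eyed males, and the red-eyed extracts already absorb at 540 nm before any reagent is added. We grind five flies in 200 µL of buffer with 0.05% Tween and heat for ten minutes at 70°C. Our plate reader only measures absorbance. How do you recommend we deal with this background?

Yes, colorimetric assays can be used, but eye pigment absorbs at 540 nm, so each extract needs its own blank.

Split each heated homogenate, incubating one aliquot with lipase and the other with the same volume of buffer. Centrifuge after digestion, since spinning earlier can lose fat, then add glycerol reagent to both. Subtracting the lipase-free reading removes both pigment and free glycerol. If your kit has the lipase premixed, use extract plus buffer at the same final volume, which corrects for pigment only.

Treat both genotypes identically, and spike each with glycerol standard once to check that recovery matches. If it differs, or pigment dominates the signal, remove the heads from both groups before grinding.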